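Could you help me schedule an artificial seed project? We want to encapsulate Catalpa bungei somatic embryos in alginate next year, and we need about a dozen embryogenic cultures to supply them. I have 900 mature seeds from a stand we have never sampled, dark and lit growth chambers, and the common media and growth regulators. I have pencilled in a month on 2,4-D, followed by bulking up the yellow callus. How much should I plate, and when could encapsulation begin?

Change the first medium before fixing any dates. On 2,4-D with little cytokinin, mature embryos of this species tend to give only brown callus that dies, leaving nothing to encapsulate. Keep cytokinin dominant and save green, compact callus, which becomes embryogenic only after further transfers.

1. Prepare full-strength MS with 1.5 mg/L benzyladenine (BA), 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel at pH 5.6–5.8.

2. Run a pilot, because the evidence covers very little genetic variety. Compare 1.0, 1.5 and 2.0 mg/L BA, each with three replicates of about 27 explants.

3. Plate embryos whole, in darkness at 25°C. When the cotyledons, hypocotyl and plumule emerge, culture them separately on the same medium. Subculture every three weeks.

4. At 20 days, score green, yellow and brown callus separately, since a combined count rewards dying tissue. Hope for a little over half green. Where media are close, choose the one with less browning.

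5. Transfer green, compact callus to DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days at about 50 µmol/m²/s. Expect just under half to become yellow-green and compact. Do not cut the NAA, or you may lose most of that response.

6. Move yellow-green callus to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Ordinary MS is also reasonable, but do not stay on DKW, and hold BA at this level. Perhaps one in six will become embryogenic in about three weeks.

7. Multiply your stage rates to size the main batch. At roughly four embryogenic calli per hundred explants, ignoring callus division, a dozen requires about 300 explants. Plate 450 for a margin.

Allow several months, and book encapsulation only after the pilot callus has actually produced embryos.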